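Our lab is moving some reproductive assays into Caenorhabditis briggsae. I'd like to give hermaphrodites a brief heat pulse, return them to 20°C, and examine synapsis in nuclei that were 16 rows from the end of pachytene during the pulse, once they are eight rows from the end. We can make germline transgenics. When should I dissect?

Measure travel over those particular rows first. In C. elegans, nuclei slow from about 1.2 rows hourly to 0.79 in mid-pachytene and 0.57 in the final 12 rows. Your path would take 4/0.79 + 4/0.57, about 12 hours, where the usual row-per-hour estimate gives eight.

Those numbers may not transfer to heated C. briggsae. Photoconvert three rows of H2B::Dendra2 in each region, apply your pulse, and reimage about 10 hours later, using at least five gonads per region and biological replicates. Calculate each speed as displacement over time, then sum rows divided by local speed.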